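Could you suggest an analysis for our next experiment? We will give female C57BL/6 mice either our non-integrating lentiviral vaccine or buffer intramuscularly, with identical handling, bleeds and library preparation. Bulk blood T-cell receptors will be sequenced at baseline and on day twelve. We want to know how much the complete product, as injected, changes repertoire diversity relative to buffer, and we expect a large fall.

Your two groups are sufficient. Empty lentiviral vector also lowers diversity, so it is needed as a control when a change is to be credited to the antigen. You are asking about the complete product, which makes the vector's contribution part of your answer.

Use equal RNA input and sequencing depth, obtain D = exp(−Σ p ln p) from the clonotype frequencies p, and calculate log10(D_after/D_before) for every mouse. Report the difference between groups, with its confidence interval, as the effect of the whole vaccine.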